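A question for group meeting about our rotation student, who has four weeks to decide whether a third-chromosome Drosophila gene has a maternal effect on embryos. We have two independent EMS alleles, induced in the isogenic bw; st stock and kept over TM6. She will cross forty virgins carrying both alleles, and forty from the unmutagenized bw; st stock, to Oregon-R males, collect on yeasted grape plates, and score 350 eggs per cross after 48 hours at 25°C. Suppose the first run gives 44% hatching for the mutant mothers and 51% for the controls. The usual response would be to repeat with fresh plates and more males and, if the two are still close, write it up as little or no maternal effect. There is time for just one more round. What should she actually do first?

The number that bothers me is 51%. Healthy females mated to Oregon-R males typically hatch around 90% of their eggs, so half the control eggs are failing for an unknown reason. The seven-point gap is borderline with 350 eggs each, but tightening it would not help until I know what it is being measured against.

Could the scoring be too early? Hatching takes about a day at 25°C, so 48 hours is ample. Zygotic lethality from the alleles is unlikely, because every embryo gets a wild-type paternal copy. Using two independent alleles also covers most unrelated recessive EMS hits. Dry plates or poor mating could depress both crosses, and the usual repeat might fix that, but nothing yet points to either.

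What about the mothers themselves? The controls come straight from an isogenic stock and are homozygous throughout. The mutant mothers come from crossing two balanced stocks, so although their third chromosomes derive from bw; st, their other chromosomes may have been mixed during balancing. The controls could therefore be suffering from inbreeding or a recessive fertility defect that the mutants have escaped. In that case, 44% could reflect a substantial maternal effect, hidden by an unrelated weakness in the reference. I can't claim that has happened, but fresh plates and more males would reproduce it and make the false negative look convincing.

Hatch counts cannot separate these explanations, whereas the eggs can. Unfertilized eggs show no cleavage divisions, while embryos that die later show development and then arrest. If control failures are mostly unfertilized and mutant failures are mostly arrested embryos, the similar totals are misleading. She can find that out in a couple of days with the flies she already has.

I would have her first fix and DAPI-stain a timed collection from both existing crosses, scoring the fraction that begins development and where it stops. The last round should then measure hatching among developing eggs, with Oregon-R females alongside to show whether the males and plates support normal hatching. I am confident the present result cannot support writing off a maternal effect, though whether one exists remains open.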